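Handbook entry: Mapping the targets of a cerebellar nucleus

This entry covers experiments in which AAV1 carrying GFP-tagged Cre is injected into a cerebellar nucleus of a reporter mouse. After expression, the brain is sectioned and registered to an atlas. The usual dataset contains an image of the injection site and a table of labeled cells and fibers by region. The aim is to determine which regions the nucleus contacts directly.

A compact injection site is insufficient grounds for accepting a brain. Virus can reach parabrachial neurons, probably along the superior cerebellar peduncle, and their targets then label as brightly as cerebellar ones. Replication can simply repeat the error. Steps 2 to 5 matter most.

1. Keep the volume low and target the dorsal part of the nucleus. Leakage appears to increase with volume, although cautious injections can miss true outputs.

2. Trace the peduncle forward and survey all of the ipsilateral parabrachial nucleus, which surrounds it. Include the external lateral part. Survey the adjacent cerebellar, vestibular, and cochlear nuclei as other possible sources.

3. Photograph GFP in the core, parabrachial nucleus, and ventrolateral thalamus without changing settings. Cerebellar input can legitimately label parabrachial cells, but should leave their nuclei dim, as in thalamus. Brightness approaching the core is a rough sign of direct infection.

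4. Search for somata in reuniens and dense fibers in the ipsilateral central and basomedial amygdala, because these warn of labeled parabrachial outputs. Suprachiasmatic somata may also be a warning.

5. Reject brains with substantial parabrachial infection or strongly labeled parabrachial pathways. Slight infection is hard to avoid, so log it and check whether unexpected targets rise and fall with it.

6. Check each target against conventional tracing. If it has parabrachial input but no established input from your nucleus, report it as "unresolved, possibly leakage." The projection may still exist, but claiming it requires independent evidence, such as retrograde tracing. Established targets are little affected.

7. Assess stray cells separately, because other routes exist. Cortical or striatal somata may lie two synapses away, and the area postrema may pick up circulating virus.

These precautions rest on sparse, qualitative evidence. No volume is proven safe and no rejection threshold is validated, so document your judgment for each animal.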